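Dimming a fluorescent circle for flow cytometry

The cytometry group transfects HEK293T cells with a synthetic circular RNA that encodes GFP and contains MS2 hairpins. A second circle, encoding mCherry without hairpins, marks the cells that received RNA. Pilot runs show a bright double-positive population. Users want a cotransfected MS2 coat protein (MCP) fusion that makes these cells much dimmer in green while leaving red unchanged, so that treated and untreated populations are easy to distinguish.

1. Put CNOT7 and DCP1A at the top of the fusion list. Although they belong to the machinery that removes tails and caps, they can cut protein from a circle about tenfold or more when tethered. The intuitive pick, YTHDF2, promotes circle decay but leaves more than half the output of plasmid-derived circles. The comparison across formats is rough, but such weak repression would probably leave your populations overlapping.

2. Judge alternatives by activity, because enzymatic role predicts little. Catalytically dead CNOT7 represses, whereas DCP1A's catalytic partner DCP2 should not be counted on. Reserve candidates with plasmid-based support are TOB2, CNOT2, CNOT4 and ZC3HAV1.

3. Prepare capped, tailed effector mRNAs and RNase R-treated circles, and verify purity on a gel because linear RNA can survive treatment. Working entirely with RNA avoids effects on splicing or precursors inside the cell.

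4. Plate 20,000 cells per well in 96-well format a day ahead. Start with 75 ng of effector, 12.5 ng of GFP circle and 12.5 ng of mCherry circle. Replace the effector with Flag-MCP in baseline wells.

5. Acquire at 48 hours. Gate live, single, mCherry-positive cells, since gating on GFP would exclude the best-repressed cells. Subtract autofluorescence and divide the median GFP/mCherry ratio with effector by that with Flag-MCP.

6. Aim for about 0.1 or lower, but run a time course and dose series. That expectation rests on one luciferase system, and GFP made before repression begins can linger.

7. Check specificity by confirming that mCherry brightness holds and that GFP without hairpins is unaffected. Never use CNOT7 D40A as the negative control, because its purpose is to test whether catalysis contributes.

8. Report reduced expression unless RT-qPCR across the junction shows RNA loss. Stable RNA levels point toward translational repression, but endosomal RNA can conceal degradation.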